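A normal parC sequence, read hastily, says that a Mycoplasma bovirhinis isolate is susceptible to fluoroquinolones. But this cattle bacterium often has a second version of the gene, which reference-strain primers miss, and the telltale mutation may lie only there. My takeaway is that a clean result covers only the variants a probe can recognise.

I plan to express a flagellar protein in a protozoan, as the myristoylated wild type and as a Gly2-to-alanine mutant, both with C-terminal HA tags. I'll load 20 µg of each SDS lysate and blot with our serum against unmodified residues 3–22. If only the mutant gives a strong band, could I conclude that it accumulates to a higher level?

I'd be comparing two chemical forms through one small recognition site. Whichever is recognised poorly will seem scarce. My serum could pass over the wild type as those primers pass over the second gene, and I'd invent a difference in abundance.

So I couldn't conclude that. Serum against an unmodified N-terminal peptide can barely detect myristoylated protein, even denatured, and even with Gly2 outside the immunogen. That's known for just one serum, so mine needs testing. I'll confirm modification with tritiated myristate, then probe dilutions of both lysates with serum and anti-HA. Strong HA with weak serum signal in the wild type would indicate masking. I'll take abundance from HA.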